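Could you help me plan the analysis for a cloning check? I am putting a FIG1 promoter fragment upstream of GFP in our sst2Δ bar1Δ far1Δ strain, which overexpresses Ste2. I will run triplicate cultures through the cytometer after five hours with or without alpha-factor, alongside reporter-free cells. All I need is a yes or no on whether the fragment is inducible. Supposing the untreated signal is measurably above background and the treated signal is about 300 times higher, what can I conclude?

The size of that supposed rise settles your question. In a strain like yours, alpha-factor increases GFP per cell even when the promoter is constitutive, by up to about fourfold at five hours. That matters a great deal when someone wants to interpret a doubling or tripling, and they need a matched constitutive reporter before making any claim. It cannot account for a 300-fold increase. Even allowing for the full fourfold would leave you with about 75-fold.

The usual analysis will therefore do. Gate single cells consistently and take the median fluorescence of each culture. Subtract the treated reporter-free value from the treated samples, and the untreated reporter-free value from the untreated samples. Then divide treated by untreated for each replicate, and show all three ratios, labelled as changes in fluorescence per cell.

No scatter correction is needed for a yes or no at this magnitude. If the replicates come out near the figure you suppose, report the raw ratio and conclude that the fragment is pheromone-inducible.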